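When a purification yields almost nothing, a biochemist naturally assumes poor expression. With the enzyme ACE2, however, insect cells secrete plenty. The tag used to catch it disappears during culture, probably removed by ACE2 itself, so an inhibitor added at harvest arrives too late.

Metabolite profiling can likewise mislead about the cofactor NADP, even reversing the apparent effect of a treatment. Its forms probably break down and interconvert in ordinary extracts. Treating all tubes alike is no guarantee, since each group's own chemistry can set a different rate of loss.

Both measurements describe material that has had time to alter itself.

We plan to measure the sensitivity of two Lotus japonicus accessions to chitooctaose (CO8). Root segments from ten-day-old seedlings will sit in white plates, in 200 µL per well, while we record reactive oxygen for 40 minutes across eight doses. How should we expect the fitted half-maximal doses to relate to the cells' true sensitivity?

This design incubates a digestible compound with living material. Unless restrained, any enzymes that accept it will replace it steadily with products.

CO8 is as exposed as the tag, and the accessions could differ in losses as the extracts do. Medicago roots can destroy about half their CO8 in 10 minutes. For Lotus this is a suspicion, but if it holds, the fitted doses should be too high, and the faster digester could be wrongly called less perceptive. Protection would be needed during the incubation itself.

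1. Sample each accession's bathing solution at 0, 10 and 40 minutes, and follow CO8 by MALDI-TOF.
2. In parallel, pretreat for 30 minutes with 1 mM acetazolamide and keep it present with CO8. This slows loss in Medicago and should here if the enzymes are susceptible.
3. If untreated loss is negligible, omit the inhibitor.
4. If there is loss and the inhibitor slows it, fit both series with matched solvent and pH, and report the protected values as closer, though still apparent, estimates.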